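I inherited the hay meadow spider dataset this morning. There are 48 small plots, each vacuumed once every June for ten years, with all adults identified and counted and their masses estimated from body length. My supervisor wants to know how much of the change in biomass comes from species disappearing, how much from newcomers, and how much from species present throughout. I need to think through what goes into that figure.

A quick partition would call every spider species we happened to miss a loss. Subtracting a shuffle of pooled years would remove real decline too. I need a baseline in which no time passes, so I'll deal each catch's individuals randomly into halves, A and B, and partition one against the other. That becomes lag zero. Across years I'll match A to A and B to B, then regress each component on lag, zero included. Halves have had little validation against true replicates, so I'll ask whether duplicate catches exist.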